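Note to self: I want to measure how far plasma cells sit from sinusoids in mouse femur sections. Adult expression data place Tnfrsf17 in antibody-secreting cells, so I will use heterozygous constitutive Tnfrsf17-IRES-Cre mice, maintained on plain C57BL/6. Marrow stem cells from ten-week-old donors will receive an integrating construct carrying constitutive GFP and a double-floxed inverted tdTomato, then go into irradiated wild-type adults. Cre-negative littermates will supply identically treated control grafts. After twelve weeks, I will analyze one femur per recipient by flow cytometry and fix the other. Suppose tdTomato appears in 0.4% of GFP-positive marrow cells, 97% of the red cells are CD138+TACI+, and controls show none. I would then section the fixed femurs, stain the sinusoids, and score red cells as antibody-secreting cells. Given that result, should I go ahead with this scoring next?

A Cre reporter records past expression, so a red cell need not be expressing Tnfrsf17 now. Adult expression data cannot tell me whether this driver fires briefly in the embryo, which could label whole blood lineages if the reporter were inherited. But my donors carry no reporter. The cassette first meets Cre in cells taken at ten weeks, so earlier activity had nothing to flip.

Could it have flipped during construct preparation, culture or engraftment? Inversion without Cre should also give red cells in the littermate grafts, and they have none. Cre activity in a stem cell or progenitor would pass the colour to its myeloid or lymphoid descendants. Instead, after twelve weeks, only 0.4% of GFP-positive cells are red, a plausible share for marrow plasma cells, and 97% of those are CD138+TACI+. That leaves little room for labelling of other lineages.

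Sections do contain cells that a marrow suspension recovers poorly, notably endothelium and stroma, and red cells among those would pull my distances towards zero. However, these populations remain overwhelmingly of host origin, and the hosts have neither Cre nor the construct. Macrophages could pick up tdTomato by eating dying plasma cells, but with so rare a source I expect occasional inclusions, easily told from a cell filled with red. Fixation may dim the signal, though tdTomato ordinarily survives formaldehyde and frozen sectioning, and a serious loss would be evident on the first slides.

Some plasma cells will be dark because they survived in the host or came from untransduced donor cells. That would matter for a total count, but a distance measurement needs the scored cells to be correctly identified, and I have evidence for that from the other femur of the same animals. The distances will describe labelled donor plasma cells in irradiated, reconstituted marrow.

I am confident that red identifies antibody-secreting cells here, with an error of a few percent. I will section the fixed femurs, stain the sinusoids and score them as planned.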